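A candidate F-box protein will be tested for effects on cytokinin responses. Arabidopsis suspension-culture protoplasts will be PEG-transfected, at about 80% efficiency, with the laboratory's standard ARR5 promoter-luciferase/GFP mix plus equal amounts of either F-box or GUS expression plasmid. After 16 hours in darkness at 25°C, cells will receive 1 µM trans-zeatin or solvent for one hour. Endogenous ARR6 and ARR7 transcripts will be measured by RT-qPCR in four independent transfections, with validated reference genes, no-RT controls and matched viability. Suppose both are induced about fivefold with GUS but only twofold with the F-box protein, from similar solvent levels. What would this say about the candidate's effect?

A fall from fivefold to twofold induction could reflect weaker signalling or a distorted comparison. Similar solvent levels exclude a raised baseline as the cause, while matched viability and validated reference genes make cell loss or normalization unlikely explanations. ARR6 and ARR7 are direct cytokinin targets, so their behaviour at one hour is a suitable measure of the early response.

The accompanying plasmids merit consideration. ARR5 protein inhibits cytokinin signalling, but the reporter uses its promoter to make luciferase and supplies no such inhibitor. Extra promoter copies could bind some type-B response regulators, yet both arms receive the same mix and the control still responds. GUS balances the DNA and expression load, and its glucuronidase activity has no expected action on free trans-zeatin. Neither component readily accounts for the difference.

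The RNA, however, comes from every protoplast, including the roughly 20% that were not transfected. If those cells retain fivefold induction and all cells have similar baselines, a complete block in the other 80% would still give about 1.8-fold induction overall. The observed twofold corresponds to only about 1.25-fold in transfected cells. The remaining response is therefore no good evidence that the candidate acts weakly or that a resistant branch of the pathway exists. Approximate efficiencies and qPCR ratios cannot distinguish a complete block from a nearly complete one.

An abundant F-box protein might degrade a signalling component, but it might also compete with other F-box proteins for shared SCF subunits. That limits claims about its substrate and normal physiological role without undoing the measured effect of expressing it.

The supported reading is that overexpressing the candidate strongly inhibits early cytokinin induction of ARR6 and ARR7, probably almost abolishing it in the cells that received the plasmid. Agreement between two genes across four transfections would make the direction of the effect secure. Its near completeness is somewhat less firm, because that estimate assumes that untransfected cells respond normally.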